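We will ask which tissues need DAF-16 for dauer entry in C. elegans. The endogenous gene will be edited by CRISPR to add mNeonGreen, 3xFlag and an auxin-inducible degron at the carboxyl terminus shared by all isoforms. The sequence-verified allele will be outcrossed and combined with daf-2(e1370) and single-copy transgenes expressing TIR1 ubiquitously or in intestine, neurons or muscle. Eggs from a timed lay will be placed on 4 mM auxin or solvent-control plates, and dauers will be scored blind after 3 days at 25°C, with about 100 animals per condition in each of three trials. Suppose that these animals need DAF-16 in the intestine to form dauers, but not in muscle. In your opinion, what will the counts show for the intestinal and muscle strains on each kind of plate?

Auxin allows TIR1 to mark degron-tagged proteins for destruction, so DAF-16 is depleted where TIR1 is expressed and retained elsewhere. At 25°C, daf-2(e1370) drives nearly all larvae into dauer, provided DAF-16 is functional.

Could the tag itself weaken DAF-16 enough to blur the comparison? It would have to remove much of the protein's activity to overcome such a strong dauer signal, and this fusion leaves the DNA-binding domain intact. Every strain also carries the same allele on both kinds of plate, so any impairment would show in the solvent controls and could not by itself produce an auxin-dependent, tissue-specific difference.

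The intestinal strain should therefore give close to 100% dauers on solvent and few or no true dauers on auxin, approaching the ubiquitous TIR1 strain. The muscle strain should give close to 100% dauers on both solvent and auxin. With about 300 animals per condition across three trials, that contrast should be unmistakable.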